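Under the microscope, the protein LC3 marks a cell's recycling vesicles as bright dots. Drugs that stimulate recycling are expected to add dots, but recycling also destroys LC3. In cells that already recycle briskly, an effective drug can make the dots fade, so a test demanding a rise rejects a good batch.

The general difficulty is that a level records the balance of supply and removal. A treatment that alters both may move it either way.

**Worked case**

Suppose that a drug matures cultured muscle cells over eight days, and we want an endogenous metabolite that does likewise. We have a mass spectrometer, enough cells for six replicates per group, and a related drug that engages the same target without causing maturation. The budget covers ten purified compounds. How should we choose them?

Here too, a treatment may change what leaves as well as what is made. The metabolite corresponds to LC3, and buying only the largest cellular increases corresponds to demanding more dots. That rule could discard the active molecule. Unlike destroyed LC3, however, an exported metabolite may be recoverable, so we can look for it outside.

In adipocytes, a metabolite that drops inside treated cells can mimic the drug, possibly because it is secreted. The evidence is narrow, and muscle needs its own test. Profile cells and medium at baseline and, before maturation begins, under vehicle and each drug. Rank first whatever changes with the active drug alone, regardless of size or sign. Extract each candidate's signal from the raw medium data without an intensity cutoff, promoting those that rise. Buy the top ten and measure maturation and viability across doses.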